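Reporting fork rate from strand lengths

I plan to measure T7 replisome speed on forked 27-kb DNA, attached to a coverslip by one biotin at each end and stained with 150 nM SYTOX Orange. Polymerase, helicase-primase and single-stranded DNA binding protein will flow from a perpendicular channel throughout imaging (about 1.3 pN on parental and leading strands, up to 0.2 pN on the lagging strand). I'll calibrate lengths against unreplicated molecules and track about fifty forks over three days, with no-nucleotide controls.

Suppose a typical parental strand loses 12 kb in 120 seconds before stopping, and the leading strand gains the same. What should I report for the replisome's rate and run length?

The loss of 12 kb from the parental strand, matched by the gain in the leading strand, is what coupled unwinding and synthesis should produce. The no-nucleotide controls check that such changes require replication, and the single-biotin attachments allow swivelling, so torsional strain should not accumulate.

Could the sideways flow be helping or hindering the fork? A force of 1.3 pN acting over one base pair, 0.34 nm, does roughly 0.4 pN·nm of work, about a tenth of the thermal energy. Prying the fork open also requires tension on both arms, and the lagging strand carries at most 0.2 pN, compared with the roughly 15 pN needed to unzip DNA. These forces extend the molecule for imaging but are too small to change the rate or run length appreciably. Since the parental and leading strands are both duplex and under similar tension, calibration against unreplicated molecules in the same dye and flow applies to both.

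The rate is therefore 12,000 bp divided by 120 seconds. The typical fork stops well before copying the full 27 kb, so template length does not set the distance travelled.

Report a typical rate of **about 100 bp/s** and a run length of **about 12 kb**, giving the spread across the fifty forks and stating the temperature, buffer, dye and force conditions.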